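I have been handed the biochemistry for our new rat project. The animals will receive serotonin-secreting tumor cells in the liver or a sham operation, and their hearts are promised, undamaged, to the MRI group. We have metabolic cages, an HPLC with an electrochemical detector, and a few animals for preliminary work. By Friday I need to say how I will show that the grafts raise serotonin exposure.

My instinct is to order urinary 5-HIAA, as a hospital would. But in mice with such tumors it can barely move while the right valves thicken, possibly because serotonin leaves as a glucuronide. I could end up discarding a working model.

Urinary serotonin itself is the better candidate in those mice. The evidence is thin, labs disagree, and rats may behave differently, so I will pilot both analytes before committing.

I will collect each rat's urine for 24 hours and freeze it promptly. After thawing, I will spin it at 2,000 × g for ten minutes at 4°C, acidify to pH 2–3, and measure unconjugated serotonin on our C18 column. Sham urine will tell me the workable dilution and quantification limit. With creatinine from the same sample, I can compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between groups.

Would blood be easier? Tail blood has already passed through the lungs, which remove serotonin, and right ventricular puncture could spoil the MRI. I will stay with urine and keep whichever marker separates the groups and follows right valve volume.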